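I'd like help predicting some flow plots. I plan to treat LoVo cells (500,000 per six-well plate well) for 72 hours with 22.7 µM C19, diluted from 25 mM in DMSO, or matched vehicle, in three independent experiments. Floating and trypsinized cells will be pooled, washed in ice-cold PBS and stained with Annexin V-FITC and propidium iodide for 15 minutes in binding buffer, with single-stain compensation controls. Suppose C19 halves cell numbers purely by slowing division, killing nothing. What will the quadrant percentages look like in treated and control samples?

Your solvent is worth checking first, since DMSO can kill cells over three days. However, 22.7 µM from 25 mM gives only 0.09%, well below the roughly 1% or more at which toxicity usually becomes a concern. It is also matched in your control, so it should contribute essentially nothing.

Harvesting will matter more. Trypsin and pipetting damage some membranes, and residual EDTA can weaken calcium-dependent annexin binding. Your PBS wash and calcium-containing binding buffer should deal with the EDTA, while gentle, equal handling should limit damage to a few percent. Pooling floaters adds background death, and the denser controls may shed slightly more, but neither should create a large difference.

Expect treated and control plots to look nearly identical. As rough estimates, both should show 85–95% double-negative live cells, 2–6% annexin-only cells, 2–8% double-positive cells and under 2% PI-only cells. Quadrants report fractions of the cells acquired, so halving the population need not move them. Even the same number of dead cells among half as many total cells would only turn 4% into about 8%. The growth effect will show up in cell counts, so count each well before staining equal numbers.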